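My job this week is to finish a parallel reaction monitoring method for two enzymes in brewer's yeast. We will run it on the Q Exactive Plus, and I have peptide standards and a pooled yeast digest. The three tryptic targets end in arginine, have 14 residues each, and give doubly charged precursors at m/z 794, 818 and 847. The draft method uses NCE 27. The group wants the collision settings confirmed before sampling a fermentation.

I know the customary setting can be far too harsh for doubly charged arginine peptides of seven to nine residues near m/z 400-460. Those seem to cleave very easily and usually do best at a direct CE of 10-12. Mine have 14 residues and sit around m/z 800, so that concern does not apply. NCE 27 is a reasonable starting point, and I will search around it as usual.

1. I will inject the standards at NCE 23, 25, 27, 29 and 31, holding the amount and other settings constant. If an end value is clearly best, I will extend the series in that direction until signal falls.
2. For each target, I will chart the areas of its ten or so most intense fragments and their total against energy.
3. To see whether direct CE offers anything more, I will give it its own series in steps of 2, spanning 25-28 with room on both sides. That is where peptides of this size tend to do best. I will measure the two modes separately because the conversion formula is not a dependable way to transfer an optimum.
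4. I will look for interference in the pooled yeast digest and choose a clean fragment for quantification. Its individual curve will decide the energy, as long as the qualifier ions stay strong enough for ratio checks.
5. I will run the chosen settings and the draft method three times each and compare the quantifier areas.

Guidance for this length rests on only a few peptides, so my own curves get the final say. Longer peptides may gain nothing from tuning. If the difference is within injection scatter, I will keep NCE 27 and tell the group to begin sampling.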